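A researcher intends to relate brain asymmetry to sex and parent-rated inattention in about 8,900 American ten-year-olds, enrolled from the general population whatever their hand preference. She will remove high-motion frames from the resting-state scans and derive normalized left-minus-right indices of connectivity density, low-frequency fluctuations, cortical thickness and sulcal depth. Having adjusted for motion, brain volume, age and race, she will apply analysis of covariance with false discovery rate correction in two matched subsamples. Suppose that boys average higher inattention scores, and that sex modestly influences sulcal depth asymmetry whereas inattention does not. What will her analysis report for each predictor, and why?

The main question is whether inattention could borrow the effect of sex, since boys score higher. As a rough illustration, a sex gap of 0.3 standard deviations in inattention and 0.15 in sulcal asymmetry would induce a correlation of about 0.01 between the two. That is already below the standard error of about 0.015 with 4,450 children per subsample, and entering both predictors together removes it. Their overlap costs only about 2% in variance inflation.

Brain volume overlaps more with sex, correlating at perhaps 0.4 to 0.5, so adjustment could use up some of your power. It would widen the standard error of the sex difference from roughly 0.030 to 0.034 standard deviations. An adjusted difference of 0.15 still gives a test statistic above 4, generally enough to survive false discovery rate correction, whereas locations with differences near 0.05 will mostly be missed. Any part of the sex effect that operates through brain size will be removed.

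Mixed hand preference could also provide a back door, because left-handedness is slightly commoner in boys and in inattentive children. However, only about a tenth of children are left-handed, and plausible correlations of 0.05 with inattention and at most 0.1 with sulcal asymmetry would produce a spurious correlation of 0.005 or less. That is a third of a standard error, and it would need to be nearly ten times larger to yield reliable findings.

You should therefore see a small, significant effect of sex on sulcal depth asymmetry, with the stronger locations recurring in both subsamples, and an inattention coefficient near zero with no reproducible significant effect. An occasional false positive remains possible. Each coefficient is estimated with the other predictor held fixed, so inattention adds nothing once sex is known. Your suppositions do not determine the results for thickness or the two functional measures.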